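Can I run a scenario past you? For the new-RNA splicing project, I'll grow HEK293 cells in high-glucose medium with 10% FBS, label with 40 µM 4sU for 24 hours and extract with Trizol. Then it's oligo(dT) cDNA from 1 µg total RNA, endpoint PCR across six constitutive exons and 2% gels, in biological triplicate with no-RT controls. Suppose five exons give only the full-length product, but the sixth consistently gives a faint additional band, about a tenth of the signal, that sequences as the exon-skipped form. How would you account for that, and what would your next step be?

Your cells take up 4sU within minutes and keep incorporating it for about a cell cycle, so much of the mRNA at harvest was spliced during exposure. Could that cause skipping? Heavy substitution can disturb splicing, and prolonged labelling can stress the nucleolus. At 40 µM, though, only a small fraction of uridines should be replaced, and five unaffected exons argue against a general defect. One unusually sensitive exon remains possible. Trizol stops processing immediately, so extraction won't create the junction.

The skipped molecule then has an advantage in PCR because it is shorter, although it binds less stain per copy. A tenth of the signal therefore isn't necessarily a tenth of the transcripts. Still, a reproducible, exact exon junction points to a real RNA.

My best explanation is ordinary low-level skipping of an exon annotated as constitutive, perhaps because its splice sites are weak. Next, run the same assay on parallel cells given vehicle without 4sU, using fewer cycles or junction-specific qPCR. I expect the band at a similar proportion in both, and only a clear increase with labelling would implicate 4sU.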